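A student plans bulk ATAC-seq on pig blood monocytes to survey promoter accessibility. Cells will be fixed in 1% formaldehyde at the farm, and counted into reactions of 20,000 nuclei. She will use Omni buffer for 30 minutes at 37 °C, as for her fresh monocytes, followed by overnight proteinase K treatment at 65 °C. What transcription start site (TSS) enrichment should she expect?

Crosslinks might be expected to block amplification, but the overnight treatment reverses them.

More significant is that one setting is being carried between two kinds of sample. Each kind has its own favourable range, and the one further from it underperforms. In neuroscience, the rule for choosing time points can even decide whether recorded or simulated neurons show the clearer activity pattern.

Here the setting is temperature, chosen for fresh cells. She should suspect that enrichment will be well below her usual values, and understate what fixed monocytes can deliver.

In fixed human lymphoblastoid nuclei, 55 °C yields roughly 50% more TSS enrichment than 37 °C, although the same change harms native nuclei. The costs are additional mitochondrial reads and marginally less enhancer coverage. To learn whether pig cells agree, she should tagment duplicate fixed aliquots at each temperature, comparing enrichment, mitochondrial fraction and reads in pooled peaks. If promoters improve, the entire survey should use 55 °C.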